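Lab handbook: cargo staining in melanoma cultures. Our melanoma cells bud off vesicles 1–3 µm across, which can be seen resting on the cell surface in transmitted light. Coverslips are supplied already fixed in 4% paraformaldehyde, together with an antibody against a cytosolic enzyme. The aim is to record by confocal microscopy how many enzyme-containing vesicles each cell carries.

A count made after routine 0.1% Triton X-100 risks being far too low, since even 0.01% SDS plus 0.004% Triton can detach fixed vesicles.

1. Permeabilize with 0.0015% SDS plus 0.0006% Triton in PBS for 8 minutes at room temperature, to admit antibodies while sparing attachments.
2. Wash once, gently, and omit detergent thereafter, because the vesicles remain fragile.
3. Report counts as minimums, because about half may still disappear.
4. Compare transmitted-light counts before and after staining, because this recipe comes from one macrophage line and melanoma cells may differ.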